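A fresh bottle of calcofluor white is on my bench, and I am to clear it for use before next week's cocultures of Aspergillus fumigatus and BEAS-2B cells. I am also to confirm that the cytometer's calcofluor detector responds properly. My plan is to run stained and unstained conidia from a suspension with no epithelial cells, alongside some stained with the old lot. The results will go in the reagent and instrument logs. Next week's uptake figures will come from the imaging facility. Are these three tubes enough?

Cell-free conidia make me pause, because there is a job they do badly. When they set the gate that divides inside from outside in a coculture, uptake comes out far too high. On BEAS-2B cells in serum, most conidia fall on the negative side without having been taken up, and matching the control's medium and incubation time doesn't rescue it.

But my tubes won't be used to assign a location to any conidium. They go into the logs to show that the dye stains fungal walls and that the detector sees it. Spores in plain suspension suit those questions well, and adding host cells would only make a weak signal harder to interpret.

So I'll do the ordinary check.

1. I'll run the cytometer's routine bead check first, so that I have a view of the instrument that doesn't depend on the dye.
2. I'll split one conidial suspension into three tubes, which keeps spore age and concentration the same.
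3. I'll leave one unstained and stain the others with the old and new lots, using our usual concentration, time and buffer for both.
4. I'll wash all three alike and acquire them at identical settings, selecting conidia by scatter.
5. I'll compare the old lot with the unstained tube. Clear separation, with the signal on scale, will tell me that the detector is picking up calcofluor.
6. I'll compare the new lot with the old one under our normal acceptance rules. If only the new lot is weak, I'll look at that bottle and its dilution. If both are weak, I'll look at the settings and the staining procedure.
7. I'll log the lot numbers, settings and median intensities as a reagent and detector check.

Three tubes answer what I've been asked. If they look as they should, I'll initial the bottle and release it for use.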